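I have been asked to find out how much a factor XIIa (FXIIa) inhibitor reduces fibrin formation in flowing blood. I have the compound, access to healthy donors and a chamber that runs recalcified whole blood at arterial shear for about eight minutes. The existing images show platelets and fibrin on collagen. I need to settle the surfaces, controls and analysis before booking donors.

My first instinct is to leave out tissue factor (TF), since it ought to bypass FXIIa. But collagen barely clots that quickly, so even a good inhibitor could look feeble. Immobilised TF gives more fibrin, and part of it can still require FXIIa. I will therefore make collagen plus TF my main test surface, and inhibition there will not automatically mean an off-target effect.

I need paired collagen spots, with roughly 500 pM TF overlaid downstream. I will tune that coating until vehicle fibrin builds mostly during minutes four to eight.

Each donor will supply vehicle and compound runs, plus corn trypsin inhibitor (CTI, 40 µg/mL at collection), inactivated factor VIIa (1 µM), and both blockers together. I will subtract inhibited coverage from vehicle coverage on each surface, then compare those absolute differences with baselines shown. Percentages of almost nothing would mislead me.

The evidence is slim and labs disagree, so I must see CTI reduce fibrin on my own TF spots. Otherwise, I will adjust TF before judging the compound.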